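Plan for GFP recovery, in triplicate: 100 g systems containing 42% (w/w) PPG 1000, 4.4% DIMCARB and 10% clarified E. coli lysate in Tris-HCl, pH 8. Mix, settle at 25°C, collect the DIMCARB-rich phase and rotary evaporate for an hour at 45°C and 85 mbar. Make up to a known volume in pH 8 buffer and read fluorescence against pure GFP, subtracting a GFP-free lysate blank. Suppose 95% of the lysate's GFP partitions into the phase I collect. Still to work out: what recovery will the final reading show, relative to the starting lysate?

Rotary evaporation was developed for small molecules that tolerate warmth, concentration and changing solvent composition. Applying it to a protein assumes that the fold survives the same treatment. That matters here because GFP fluoresces only while its barrel is intact, so unfolded protein would count as lost.

The first concern is the hour of heating while DIMCARB dissociates into dimethylamine and carbon dioxide. Many enzymes would suffer, but folded GFP is unusually stable, generally withstanding temperatures up to roughly 65 to 70°C and alkalinity up to about pH 11. At 85 mbar, water boils near 43°C, so the sample stays at or slightly below the bath temperature. Carbon dioxide may escape first and raise the pH, but the remaining carbamate and carbonate buffer that rise, and dimethylamine is itself volatile and is being removed. Substantial loss would require sustained, stronger alkalinity or much more heat. With only a few degrees between bath and boiling point, evaporation should also be gentle, and any loss is likely to be a few percent, provided the flask does not foam over or bake dry.

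The second concern is that comparison with pure GFP assumes equal brightness per molecule in sample and standard. Residual amine could shift the pH, and traces of PPG could scatter light. However, most of the DIMCARB has been removed, most of the PPG stays in the other phase, and the sample is read in pH 8 buffer, where GFP fluorescence is near its plateau and changes little with a modest upward shift. The blank accounts for lysate background.

The final reading should therefore show a recovery close to 95%, roughly 90 to 95% allowing for transfers, calculated as concentration times final volume over the GFP in the 10 g of starting lysate. Partitioning sets the yield, and evaporation should subtract little.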